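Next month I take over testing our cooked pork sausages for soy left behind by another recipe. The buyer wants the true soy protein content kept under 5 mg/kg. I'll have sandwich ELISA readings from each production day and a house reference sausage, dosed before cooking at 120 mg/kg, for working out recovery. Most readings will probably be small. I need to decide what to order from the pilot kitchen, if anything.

I'll order one batch dosed before cooking to finish at 5 mg/kg. Ovalbumin recovery from wheat cookies with the Morinaga kit roughly halves between high and trace levels. If soy behaves similarly, which is untested here, my house reference could pass failing sausages.

I'll run three separate extractions alongside that reference and a blank, dividing readings by true contents. Matching recoveries, precise enough to rule out a difference affecting release, mean keeping one factor. Clearly poorer trace recovery means repeating with fresh premix to exclude underdosing and, if it holds, calibrating near 5 mg/kg.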